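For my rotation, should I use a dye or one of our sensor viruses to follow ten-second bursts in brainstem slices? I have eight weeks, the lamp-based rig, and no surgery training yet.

Use a dye. A virus needs surgery training, approval and usually three to four weeks of expression, which would take most of your rotation, whereas a dye can give you data in the first fortnight.

If you need membrane potential itself, I'd start with di-4-ANEPPS, or whichever voltage dye already works in your lab. Try 10 to 20 µM in oxygenated ACSF for 30 to 60 minutes, then wash for 15 to 20, increasing the concentration if staining is weak. Excite at around 530 nm and collect above 590 nm. Depolarisation will dim the signal, often by only about 0.1%, so use a low-power, high-NA objective, bin heavily and keep the camera well filled without saturating. Around 50 to 100 Hz is plenty for the burst envelope.

Your main difficulty will be drift, because bleaching, lamp fluctuations and tissue swelling all act over seconds too. Warm the lamp for half an hour, anchor the slice well, and record 30 to 60 seconds with baseline on both sides of the burst, shuttering between runs. Use burst-free recordings to correct bleaching, and avoid high-pass filtering. Record a nerve rootlet or field potential alongside so that you can confirm and average bursts. Also try an unstained slice, since activity produces slow intrinsic optical signals that can pass for voltage.

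If you only need to know when and where bursts occur, a calcium dye such as Cal-520 AM is the better choice. Its signals are much larger, though it loads best in young tissue and won't show hyperpolarisation or the true voltage time course. I'd switch to it if you have no convincing voltage signal by week three.

The virus is worthwhile if you need a particular cell type and someone has injected animals ready or can inject this week. Check the age of your preparation first, as neonatal slices leave very little time for expression. Measure its drift on your rig too, since even a sensor that is photostable in laser-lit single cells, such as Archon1, may fade faster than the dye in lamp-lit slices.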